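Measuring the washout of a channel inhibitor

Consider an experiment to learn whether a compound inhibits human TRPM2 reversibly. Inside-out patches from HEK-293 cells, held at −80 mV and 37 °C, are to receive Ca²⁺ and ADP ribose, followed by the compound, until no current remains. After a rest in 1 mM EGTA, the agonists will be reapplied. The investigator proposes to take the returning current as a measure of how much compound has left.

First establish, without any compound, whether a wash can restore the current at all. Human TRPM2 inactivates during stimulation and remains inactivated after minutes in EGTA, so even a freely reversible inhibitor could look permanent.

Inactivate drug-free patches with about 110 µM Ca²⁺ and 32 µM ADP ribose, then wash in agonist-free, Mg²⁺-free 10 mM CDTA. This lowers free Ca²⁺ from roughly 1 nM to an estimated low picomolar level and can restore part of the current, probably because tightly held Ca²⁺ escapes. The effect is only sketchily characterized, and its size is unknown. Verify it against separate patches washed equally long in Mg²⁺-free EGTA or Mg²⁺-free 10 mM CDTA loaded to about 1 nM free Ca²⁺.

Prefer EGTA if it suffices. Success with loaded CDTA but not EGTA suggests another chelator effect, while success with plain CDTA alone favors Ca²⁺ trapping.

Recovered channels seem to inactivate unusually fast and are no substitute for fresh ones. Judge washout only against identically washed drug-free patches, and if those stay silent, draw no conclusion about the compound's reversibility.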